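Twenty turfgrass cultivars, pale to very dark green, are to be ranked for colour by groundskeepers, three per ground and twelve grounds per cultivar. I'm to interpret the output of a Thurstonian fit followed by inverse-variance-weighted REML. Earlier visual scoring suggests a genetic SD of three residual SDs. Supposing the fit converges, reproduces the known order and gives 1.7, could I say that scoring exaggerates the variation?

These error bars won't be independent of the estimates: they'll balloon at both edges. Weight any such collection by certainty and its edges fade, so it seems narrower.

My darkest and palest grasses will rarely be ranked out of place, which leaves their distances barely known and their weights tiny. I'd suspect the 1.7 before faulting the scores. Neither convergence nor a correct order rules out that shrinkage.

For crop rankings, two-stage estimates tend to fall short from a ratio of about two, where over 100 replicates may be needed instead of the usual 30. Turf thresholds could differ, but twelve meets neither figure. I'll simulate our layout with true ratios of three and four, convert to ranks and refit both stages. If values near 1.7 are common, I'll report only the colour order and request more grounds.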